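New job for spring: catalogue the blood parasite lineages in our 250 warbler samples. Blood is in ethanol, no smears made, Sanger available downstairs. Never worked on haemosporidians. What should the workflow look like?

Use the Hellgren nested cytochrome b PCR and match sequences against MalAvi. Dry off the ethanol, extract with a blood kit and dilute to about 25 ng/µl.

Run HaemNFI/HaemNR3 for 20 cycles, then separate 35-cycle reactions with HaemF/HaemR2 for Plasmodium and Haemoproteus and HaemFL/HaemR2L for Leucocytozoon, all annealing at 50 °C. Test in duplicate, since light infections drop out, with a positive control and frequent blanks. Check negative extracts with a bird sexing PCR.

Sequence positives in both directions. One base difference across the roughly 479 bp defines a new lineage, so confirm novelties from a fresh PCR. Double peaks usually mean mixed infections, which cloning can resolve.

If you catch more birds, make smears, because PCR alone can't show that a parasite produces transmissible stages.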